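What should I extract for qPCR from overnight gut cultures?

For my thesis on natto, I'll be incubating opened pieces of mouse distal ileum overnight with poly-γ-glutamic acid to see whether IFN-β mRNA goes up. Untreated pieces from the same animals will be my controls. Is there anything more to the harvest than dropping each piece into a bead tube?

Yes, save the medium. The pieces can shed villi, and that's where IFN-β mRNA rises overnight, while the remaining tissue looks unresponsive. The likelier explanation is that the responding cells depart with the villi, though detachment could also give the polymer access to their interior.

Try spinning medium plus gentle cold PBS rinses at 500 × g for 5 minutes at 4 °C, and check for pelleted villi by microscope. Match treated and control pieces for Peyer's patches, since patch-bearing pieces yield more responsive villi. Lyse the pellet immediately, and assay it and the tissue separately.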